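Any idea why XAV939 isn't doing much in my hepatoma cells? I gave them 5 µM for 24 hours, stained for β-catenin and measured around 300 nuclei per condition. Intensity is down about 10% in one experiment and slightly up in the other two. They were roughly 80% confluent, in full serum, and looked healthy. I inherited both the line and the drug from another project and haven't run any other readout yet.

My best bet is that your line carries a mutation that bypasses the drug. XAV939 inhibits tankyrase and stabilises AXIN, which only helps if the destruction complex can act on β-catenin. Many liver cancer lines have CTNNB1 mutations that prevent this. HepG2, for example, makes a truncated protein lacking the regulatory phosphorylation sites. Your results amount to no detectable change, and counting more nuclei won't help.

In order, I'd consider these causes:

- The line is resistant. Look up its CTNNB1 and AXIN1 status in Cellosaurus or DepMap, and get it STR profiled since it's inherited. AXIN1 mutants vary in their response. For mutant β-catenin, use CTNNB1 siRNA or dominant-negative TCF4 instead.
- There is little signalling to inhibit. Wild-type lines such as Huh7 have low basal activity, so stimulate with about 100 ng/ml Wnt3a and see whether XAV939 blocks the rise.
- The staining is missing a change. At 80% confluence, junctional β-catenin can swamp the small signalling pool. Try 40 to 50% confluence, confocal sections and slightly shrunken nuclear masks.
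- The stock has degraded or precipitated. Check for crystals and make a fresh 10 mM stock in DMSO, stored in single-use aliquots.

Your dose and timing are reasonable, and the drug normally works in serum.

After checking the genotype, treat with DMSO or 1, 5 and 10 µM XAV939 for 24 hours, with and without Wnt3a if the line is wild type. Run AXIN2 qPCR and blot for tankyrase, AXIN1 and β-catenin. Active drug usually makes tankyrase accumulate, along with AXIN1 if that gene is intact. A strong, smaller β-catenin band would suggest a HepG2-type deletion.

If neither tankyrase nor AXIN1 rises, replace the drug, ideally testing it in SW480 cells, which respond well. If they rise and AXIN2 mRNA falls, the drug works and your staining missed it. If they rise but AXIN2 stays flat, try CTNNB1 siRNA: a fall then means the pathway is active but resistant to XAV939.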